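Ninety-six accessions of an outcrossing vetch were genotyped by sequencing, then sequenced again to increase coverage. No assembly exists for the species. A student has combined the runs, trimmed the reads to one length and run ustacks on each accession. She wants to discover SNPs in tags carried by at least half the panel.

**1. Will the extra reads guarantee more shared tags from cstacks?**

No. It can lose most shared tags without warning, and greater depth can make this worse. Accumulated errors might make deep loci appear repetitive, although that explanation is unproven.

**2. How should she combine the accessions?**

She should give every consensus a unique name containing its accession, pool them in a FASTQ file with uniform high qualities, and run `ustacks -m 1 -M 2 -N 4`. The minimum depth is one because every entry already stands for a locus. She then keeps clusters representing 48 or more different accessions. The approach has had little testing, so she should verify that it recovers almost every shared tag that cstacks finds.

**3. What must happen before she aligns her reads?**

She must search the retained tags against themselves with blastn and keep one from each group sharing at least 98% identity. Otherwise, reads from two alleles can settle on different references, and their SNP disappears. She can then use Bowtie 2 and GATK, requiring roughly eight reads per genotype.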